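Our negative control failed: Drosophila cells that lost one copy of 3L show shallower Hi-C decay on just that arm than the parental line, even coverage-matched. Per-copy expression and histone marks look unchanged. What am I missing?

You are probably missing homolog pairing. Fly homologs pair in somatic cells, and a 3L without its partner is probably more flexible, making relatively more mid- and long-range contacts. Simply losing the reads between homologs would steepen the curve, since their share grows with distance, so a shallower one suggests refolding. Coverage matching cannot correct this, and expression and marks need not change.

- Start by plotting the ratio of the two 3L curves, split by chromatin state. Pairing loss predicts a modest rise with distance in both silent and active domains.
- Use DNA FISH at two or three 3L loci to confirm parental pairing and count copies. Many fly lines are near tetraploid, and going from four copies to three should have a smaller effect.
- The size of the effect is uncertain, so simulate 3L with and without homolog tethers, keeping chromatin states fixed, and compare the slope shift with yours. Phased parental reads need not match the derived line, because that homolog folded while paired. For an experimental test, reduce parental pairing by Slimb knockdown or Cap-H2 overexpression, remembering that both also alter compaction.

A less likely cause is rearrangement of the remaining arm, which would show as sharp off-diagonal blocks and need corrected coordinates or masking.

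For local comparisons, normalise each arm to its own expected curve. Keep this control, because it estimates how much copy loss alone could explain in your main experiment.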